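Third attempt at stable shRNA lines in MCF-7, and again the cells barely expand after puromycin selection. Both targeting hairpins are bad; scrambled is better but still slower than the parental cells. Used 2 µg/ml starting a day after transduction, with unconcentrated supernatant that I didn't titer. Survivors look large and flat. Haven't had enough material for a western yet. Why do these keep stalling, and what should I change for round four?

My best bet is that harsh, early selection is leaving too few cells, with a real effect of the knockdown on top. MCF-7 grow poorly when sparse, and large, flat survivors suggest a senescence-like arrest. The slow scrambled line points to the procedure, while two worse hairpins suggest that your gene may be needed for growth, although lower titers or off-target toxicity could look the same.

First run a kill curve from 0.25 to 2 µg/ml and take the lowest dose that kills untransduced cells in three to four days, often 0.5 to 1 µg/ml. Then test a dilution series of each virus, comparing wells with and without puromycin. Heavy death only with the drug means low titer, so remake or concentrate the virus. Sick cells without the drug mean toxicity from the supernatant, polybrene or hairpin, and a polybrene-only well will help separate those. Test for mycoplasma too.

For round four, transduce low-passage cells at about 50% confluence, using 4 to 8 µg/ml polybrene and enough virus for 30 to 50% survival, matched across constructs. Change the medium the next morning and start puromycin at 48 to 72 hours. Once the untransduced control is dead, halve the dose and pool the survivors into a smaller well so that they stay dense. Use complete medium with phenol red and unstripped serum, since these cells depend on estrogen.

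Don't wait for a stable line to check knockdown. Set up spare wells and harvest four to six days after transduction. One 12-well well is enough for qPCR, and one 6-well well usually covers a western.

If scrambled now grows normally but both hairpins still stall with good knockdown, switch to a doxycycline-inducible vector such as Tet-pLKO-puro, expand in tetracycline-free serum, and confirm specificity with a hairpin-resistant cDNA. For short experiments, siRNA will do. I wouldn't nurse the current cultures along, because whatever grows out is likely to have escaped the knockdown.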